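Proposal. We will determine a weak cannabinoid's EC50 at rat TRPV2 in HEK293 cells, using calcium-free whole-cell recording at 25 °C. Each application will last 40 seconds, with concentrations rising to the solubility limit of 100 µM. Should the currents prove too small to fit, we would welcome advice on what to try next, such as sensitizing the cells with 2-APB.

Review. The fallback addresses amplitude but keeps a fixed reading time. Enlarging a response need not make it settle promptly, and anything read while still climbing falls short of its final value. Even strongly sensitized TRPV2 can remain far from a plateau after minutes in a weak cannabinoid at 25 °C, for unknown reasons. The applicants could therefore obtain convincing currents that understate steady state and yield a distorted EC50.

I recommend heat priming followed by warm recording, since 2-APB cannot be assumed to replace heat. Using one cell per coverslip, apply a single agonist-free ramp to about 60 °C at 5 °C/s. Then hold at a subthreshold 42 °C for the baseline and the entire series. Experience is limited to one agonist, so confirm a plateau at each concentration before advancing.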